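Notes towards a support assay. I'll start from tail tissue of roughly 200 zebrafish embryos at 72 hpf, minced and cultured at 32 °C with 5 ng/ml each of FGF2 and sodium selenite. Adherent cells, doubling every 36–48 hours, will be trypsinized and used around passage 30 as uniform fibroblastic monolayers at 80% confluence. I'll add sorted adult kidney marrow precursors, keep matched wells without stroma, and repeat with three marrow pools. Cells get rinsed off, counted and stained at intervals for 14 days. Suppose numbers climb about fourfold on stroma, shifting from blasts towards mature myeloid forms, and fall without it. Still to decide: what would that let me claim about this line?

The first thing to consider is whether the harvested blood cells really descend from the marrow. Tails at 72 hpf contain the caudal haematopoietic tissue, so the starting culture will include progenitors and macrophages. However, thirty rounds of trypsinization, splitting and medium changes dilute non-dividing passengers by roughly a billionfold, even at 1:2 splits. To explain a fourfold rise, blood cells would have to keep pace with the line for months, or be generated by it, while going unnoticed in uniform fibroblastic monolayers. That is unlikely, and a shift from blasts to mature forms fits the added precursors well. A stroma-only well would cheaply confirm it.

Rinsing could also dislodge stromal cells and inflate the counts. They would need to make up much of the harvest, though, and large fibroblastic cells are readily distinguished from myeloid cells on your stained preparations. Rinsing is more likely to leave adherent macrophages and progenitors behind, making the expansion a modest underestimate.

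FGF2 and selenite are not inert towards marrow, since one can signal to progenitors and the other supports antioxidant enzymes. But the matched wells contain the same medium and their numbers fall, so these additives are insufficient on their own. If they help by keeping the stroma healthy, that is still stromal support.

You could claim that this embryonic tail-derived stromal line supports the survival and expansion of adult kidney marrow precursors, about fourfold over 14 days, with myeloid maturation, under these culture conditions. The result would not establish stem cell maintenance or self-renewal, which needs transplantation, nor support of other lineages. It would also leave open whether contact is required, whether the line instructs myeloid fate or simply permits it, and whether it outperforms other fibroblasts.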